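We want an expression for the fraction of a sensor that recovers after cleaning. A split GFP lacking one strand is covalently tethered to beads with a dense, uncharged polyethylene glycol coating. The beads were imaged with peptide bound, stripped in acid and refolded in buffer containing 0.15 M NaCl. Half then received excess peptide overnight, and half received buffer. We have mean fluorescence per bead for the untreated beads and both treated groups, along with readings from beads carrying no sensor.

The coating is uncharged, and that determines how to proceed. On a positive support such as Ultrabithorax, the negative rim of an emptied pocket is thought to bind the support and become inaccessible. Stripping and refolding then call for 1.0–1.25 M NaCl, with 0.5 M too weak and 1.5 M giving excessive background. These beads offer no such attraction, so the ordinary buffer and calculation are appropriate.

Let B be the signal of a sensor-free bead and S the added signal of its fully loaded sensors. Untreated beads give U = B + S.

After stripping, a fraction r remains fluorescent, so the beads kept in buffer give D = B + rS.

Excess peptide relights a further fraction f, giving P = B + (r + f)S.

Subtracting removes both bead background and residual glow, which leaves f = (P − D)/(U − B). Likewise, r = (D − B)/(U − B).

This assumes equal loading, identical imaging conditions and unchanged brightness per relit molecule. Report f and r with their variation across replicate preparations.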